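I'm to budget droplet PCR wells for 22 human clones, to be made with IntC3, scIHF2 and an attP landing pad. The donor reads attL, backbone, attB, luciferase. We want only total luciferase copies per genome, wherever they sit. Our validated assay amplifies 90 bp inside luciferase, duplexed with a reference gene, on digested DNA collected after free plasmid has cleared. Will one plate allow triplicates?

The donor offers two recombination sites, so more than one product is possible. That causes false negatives whenever a test depends on an arrangement that only some products have. IntC3 does tend to join attP to attL and bring in the whole plasmid, so a PCR across an expected attB junction could miss my targeted clones.

Could that change this count? The amplicon lies wholly within luciferase and crosses no att site. Whether the circle opens at attL or attB, with or without its backbone, each inserted luciferase gene supplies one template. The route may well be attL, and the number will be the same.

I'll use the assay as it stands. Triplicates of 22 clones take 66 wells. Parental DNA, a known-copy control and water, also in triplicate, bring that to 75. I'll book one plate.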